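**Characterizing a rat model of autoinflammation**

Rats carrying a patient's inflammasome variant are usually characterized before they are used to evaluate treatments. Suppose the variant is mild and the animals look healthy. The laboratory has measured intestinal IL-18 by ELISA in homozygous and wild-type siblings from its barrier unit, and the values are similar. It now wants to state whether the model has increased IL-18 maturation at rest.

That statement requires a comparison without the microbiota. Resident organisms stimulate intestinal IL-18, and their contribution can swamp that of a slightly overactive inflammasome. Using siblings makes this background similar but leaves it high. In germ-free animals, the wild-type signal can fall close to zero, exposing whatever the variant sustains.

Derive germ-free heterozygotes, breed them in isolators, and verify sterility by culture and 16S PCR. Form four groups matched for age and sex, with mutants and wild types from both isolator and barrier housing. The barrier groups also cover the possibility that the variant needs microbes. Freeze flushed, whole ileum and colon, assay everything together, and normalize to protein. Blot individual animals to confirm that any excess includes cleaved IL-18.

For each segment, test the interaction, calculated as (germ-free mutant − germ-free wild type) − (barrier mutant − barrier wild type). A clearly positive value supports masking.

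This reasoning is borrowed from limited mouse evidence. Before relying on it, check that wild-type rats have far less intestinal IL-18 when raised germ-free.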